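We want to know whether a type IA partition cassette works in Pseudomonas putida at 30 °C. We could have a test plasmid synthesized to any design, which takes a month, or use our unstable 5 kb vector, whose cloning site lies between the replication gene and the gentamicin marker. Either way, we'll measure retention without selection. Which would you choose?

Your existing vector puts the insert very close to everything that maintains and reports the plasmid. When a protein spreads from its binding site, adjacent genes can fall silent, so a helpful insert may also do damage. Here ParB could travel from parS into the replication gene or marker, lowering apparent retention and persuading you that the cassette doesn't function in Pseudomonas.

I would order the new plasmid. Specify a symmetric, high-affinity lac operator at each end of the cassette, with the origin, replication gene, marker and lacIq outside them, and grow without inducer. In E. coli, operators alone are insufficient, whereas adding lacIq can reveal strong stabilization, probably because bound LacI obstructs ParB. For your host this is only a suspicion, so compare empty and cassette vectors with and without lacIq, and check copy number by qPCR. If spreading masks partition, stabilization should appear only with lacIq.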